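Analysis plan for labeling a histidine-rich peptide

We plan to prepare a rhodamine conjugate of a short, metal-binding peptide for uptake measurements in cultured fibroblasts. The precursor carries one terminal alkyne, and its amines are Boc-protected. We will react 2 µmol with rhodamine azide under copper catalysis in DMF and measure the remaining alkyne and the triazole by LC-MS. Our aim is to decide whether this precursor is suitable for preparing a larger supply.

The customary first attempt would combine the protected peptide and dye with copper and ascorbate alone. A negative result would be a poor reason to reject the precursor. Boc-protected propargyl caspofungin can fail completely with fluorescein azide under ligand-free conditions, yet couple well with 2,2′-bipyridine. That benefit is established for that pair with copper(I) iodide in DMF, on a few micromoles. We will adopt the recipe as our starting point and verify it, both because our reactants are different and because findings vary between laboratories.

The primary reaction will contain bipyridine. We will dissolve 2 µmol of alkyne and 4 µmol of azide in a final 250 µL of DMF, giving 8 mM peptide. Our provisional loadings are 0.4 µmol of copper(I) iodide, 0.4 µmol of bipyridine and 0.8 µmol of sodium ascorbate.

A 25 µL comparison reaction, using a further 0.2 µmol of alkyne, will have identical concentrations of everything except the ligand, which it will lack. Both will be prepared from the same stocks, started together and kept at room temperature.

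We will sample each at two and four hours. After identifying the triazole by mass, we will compare its peak area and that of the remaining alkyne between equally diluted samples. Loss of alkyne without the expected product will not count as coupling. Yield will be reported only from purified material.

If neither reaction progresses, we will repeat the pair for two hours at 60°C before judging the precursor, since the need for heating is an open question. We will not infer a ligand requirement from the peptide's affinity for metals, or report an improvement as proof that it traps copper.

If both reactions convert equally well, the simpler mixture will be acceptable. If bipyridine gives good conversion and outperforms the comparison, we will accept the precursor and make the larger supply with the ligand.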